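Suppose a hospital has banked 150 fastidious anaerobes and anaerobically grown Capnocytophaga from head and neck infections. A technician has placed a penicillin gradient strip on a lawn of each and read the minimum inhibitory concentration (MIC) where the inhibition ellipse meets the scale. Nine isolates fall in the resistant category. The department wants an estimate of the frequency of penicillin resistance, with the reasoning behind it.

In these organisms, a strip's penicillin MIC tends to fall below the agar dilution value. Some resistant isolates therefore land on the susceptible side of the breakpoint, while errors the other way are unusual.

Call the reference resistance rate R, and let s be the share of resistant isolates that strips detect. The confirmed strip-resistant fraction is then p = sR. If s is around one half, as it can be, p is only half of R. Collecting more isolates just narrows the confidence interval around the wrong quantity. Nor can we borrow a value for s, because it is poorly established and appears to vary by genus.

The missing cases must lie in the remaining fraction, 1 − p. If a share q of those is resistant, then

R = p + (1 − p)q.

Confirming the nine resistant isolates establishes p but says nothing about q. The decisive step is therefore to retest the other 141, or a random subset, by agar dilution.

For both groups, make a doubling series of penicillin across the breakpoint in Brucella agar supplemented with 5% sheep blood, hemin and vitamin K. Deliver spots of about 100,000 colony-forming units, including reference strains. Read at 48 hours of anaerobic growth, waiting longer only when drug-free controls grow poorly. Hold the breakpoint constant between methods.

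Next, compare the paired results. At least 90% should agree within one doubling dilution, and at least 90% should share a category. Record whether conflicts merely straddle the breakpoint. The very major error rate is false-susceptible results divided by reference-resistant isolates, or (1 − p)q/R, and should not exceed 3%. Dividing by all isolates would shrink it misleadingly.

Report R. Without agar dilution, q remains unknown. A nitrocefin beta-lactamase test offers a cross-check, but negatives cannot show that q is zero. In that case, present 9/150 with its interval as an unconfirmed strip result that may substantially understate resistance.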